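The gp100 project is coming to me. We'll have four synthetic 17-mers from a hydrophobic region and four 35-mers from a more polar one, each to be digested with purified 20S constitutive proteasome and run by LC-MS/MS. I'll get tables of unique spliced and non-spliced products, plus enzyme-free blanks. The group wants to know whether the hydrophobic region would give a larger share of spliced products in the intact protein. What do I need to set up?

The length mismatch matters most. Products holding on to a substrate end come out around half spliced, and internal ones around one in eight. On overall percentages, the 17-mers could win simply because their artificial ends weigh more heavily. That would say little about intact gp100.

So my tables need another column. Does the product include residue 1 or the final residue, counting either splice partner? Yes means terminal, and no means internal. Every row has to meet the same eight-residue cutoff.

Before counting, I need to clean up, especially as hydrophobic substrates carry a particular risk from synthesis impurities. A deletion chain, once cut, can pass for a splice, and the blanks won't contain those cut pieces. I'll subtract the blanks, search all eight undigested stocks for faulty chains, and remove products with their junctions. I'll also order independent syntheses to verify any hits we want to feature.

Then I'll compute spliced over total within each class for each peptide, and compare the two regions one class at a time.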